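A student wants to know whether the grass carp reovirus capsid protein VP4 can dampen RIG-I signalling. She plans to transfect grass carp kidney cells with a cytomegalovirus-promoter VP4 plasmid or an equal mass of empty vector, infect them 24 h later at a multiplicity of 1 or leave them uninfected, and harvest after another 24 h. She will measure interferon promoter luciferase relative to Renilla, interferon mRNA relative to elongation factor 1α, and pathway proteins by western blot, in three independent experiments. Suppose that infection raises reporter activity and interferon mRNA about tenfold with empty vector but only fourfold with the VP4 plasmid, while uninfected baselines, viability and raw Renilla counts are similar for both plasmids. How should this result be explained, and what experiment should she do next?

Let's start with what we add besides VP4. Plasmid DNA and transfection reagent can themselves prime interferon responses, while a strong cytomegalovirus promoter can compete with the reporters for transcription factors. But both groups receive the same promoter and DNA mass, and baselines, viability and raw Renilla match. To turn tenfold into fourfold, we would need a 2.5-fold distortion that escaped all those checks. Endogenous interferon mRNA also agrees with the reporter using a different normaliser, so a general expression burden or luciferase artefact is unlikely.

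Next we ask what else a capsid protein could do. Made ahead of infection, it might disturb viral entry or assembly, leaving less viral RNA to sense. That would require a substantial drop in the stimulus, and nothing here suggests one, although measuring a viral segment other than the one encoding VP4 in the existing RNA would check it cheaply.

We should also remember that the reporter samples transfected cells, whereas the mRNA comes from the whole well. Poor transfection would dilute suppression in the mRNA measurement, so it could not create this effect. Similar reductions suggest that VP4 reaches many responding cells or weakens amplification between them.

Our best explanation is therefore that VP4 dampens virus-induced interferon transcription by about 60%, consistent with inhibition of RIG-I signalling, although the target is still unknown and MDA5 feeds the same pathway. Next she should map the block without virus, co-expressing VP4 or empty vector with RIG-I, MDA5, MAVS, TBK1 or IRF3/7 at constant total DNA, alongside transfected poly(I:C). If VP4 inhibits activation by RIG-I but spares MAVS and later components, we place it at RIG-I or its handover to MAVS. Her blots and co-immunoprecipitation can then test for degradation or binding.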